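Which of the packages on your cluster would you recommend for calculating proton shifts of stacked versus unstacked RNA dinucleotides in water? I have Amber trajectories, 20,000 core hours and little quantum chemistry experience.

I'd use ORCA, which is free for academic use, has readable inputs and calculates shieldings efficiently. Check that it is available to your account with "module avail". Gaussian is equally suitable if you have a licence and a colleague with working scripts.

Start in cpptraj by reimaging the trajectories and classifying frames by base separation and the angle between base planes, leaving out borderline cases. Take about 100 well-spaced frames per state. Keep the nearest 30 to 40 waters with the "closest" command, remove counterions and export the coordinates. A dinucleotide with one phosphate has a charge of -1 and multiplicity 1.

A reasonable input line is "! PBE0 pcSseg-1 AutoAux RIJCOSX CPCM(Water) TightSCF NMR". Compare a few frames with the larger pcSseg-2 basis to check that the stacking differences hold. I'd skip full optimisation, which is expensive and can change the stacking you want to measure. Force field bond length errors should largely cancel between states.

Time five frames first, using 8 cores and about 4 GB per core, with %maxcore set to 3000. If each costs 20 core hours, one dinucleotide takes 4,000 in total, so scale from your measured timing and reserve a quarter of the allocation for reruns. Submit the rest as a job array.

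ORCA reports shieldings, so the shift change on stacking is the unstacked mean minus the stacked mean, with no reference compound needed. Concentrate on H2, H5, H6, H8 and H1', where stacking typically gives upfield changes of a few tenths of a ppm, and estimate errors by block averaging. Experiment sees a population-weighted mixture of both states, and Amber force fields can overstack, so treat the simulated populations cautiously.

Before spending any hours, try an empirical predictor such as SHIFTS or NUCHEMICS on the same frames. It costs almost nothing, shows which protons should respond, and may be enough if you only need trends across many sequences.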